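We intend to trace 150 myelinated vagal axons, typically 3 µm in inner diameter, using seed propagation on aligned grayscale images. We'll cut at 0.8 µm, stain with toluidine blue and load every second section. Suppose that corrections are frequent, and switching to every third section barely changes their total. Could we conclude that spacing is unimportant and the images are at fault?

Your total is the product of two quantities that move in opposite directions. In any stepwise tracker, wider intervals mean fewer chances to fail but a greater risk at each. A flat total can conceal a strong dependence on spacing.

Both of your settings already leave gaps, across which seeds probably miss small, shifting interiors. Between 1.6 and 2.4 µm, the two trends nearly cancel. You could therefore blame good images without having tried the spacing that helps.

With axons below 4 µm, the main penalty comes with the first skipped section, when failures per step more than double. Relative to the complete series, expect roughly 35% more corrections at half sampling and 45% at one-third, although programs may differ. Before restaining anything, trace the same axons over the same length using every section. Total stops should fall, and if they do, keep 0.8 µm throughout.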